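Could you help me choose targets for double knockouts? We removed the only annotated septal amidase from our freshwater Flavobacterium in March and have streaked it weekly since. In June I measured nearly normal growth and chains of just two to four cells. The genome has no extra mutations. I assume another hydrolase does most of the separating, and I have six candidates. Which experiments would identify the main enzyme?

A mild phenotype after months of streaking can be what remains of a severe one. Recovery can take only five passages and escape sequencing, so your amidase could itself be the main enzyme. Evidence across species is lacking, so check before choosing targets.

1. Rebuild several independent deletions, freezing even the feeblest colonies immediately.

2. Streak them and the parent as many times as your March strain.

3. Compare earliest and final stocks together for plate growth and chain lengths, especially the longest.

Base your search on the earliest phenotype. If it is severe, ask instead what compensates later.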